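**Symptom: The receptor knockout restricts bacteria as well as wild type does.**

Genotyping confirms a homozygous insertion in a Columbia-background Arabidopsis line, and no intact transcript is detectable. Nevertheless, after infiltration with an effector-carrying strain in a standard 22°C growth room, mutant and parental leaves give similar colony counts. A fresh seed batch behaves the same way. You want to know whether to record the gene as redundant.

**Possible cause:** A second defense may be covering for the receptor, but only while the plants are cool. Repeating the assay at 22°C cannot exclude this. In Columbia, loss of RPS4 can be invisible at 22°C and cause full susceptibility at 24°C, partly because the accession-specific gene SNC1 compensates at the lower temperature.

**Remedy:** Retest warmer before calling the gene redundant.

1. Raise and infect new plants at 22°C and 24°C, in succession if you have one chamber. For RPS4, make 24°C the main assay.
2. Put a logger among the rosettes, since a small departure from the set point matters. Match both runs at 70% humidity and eight-hour days of 90–140 µmol photons/m²/s.
3. Give four-week-old plants of each genotype either the effector strain or its empty-vector control at 5×10⁴ CFU/mL. Plate on days 0, 2 and 4.
4. Subtract the mean log10 count with effector from that with empty vector to obtain protection. Subtract mutant protection from wild-type protection to estimate what the gene alone supplies.

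**Reading the retest:**

- If only the mutant loses protection, repeat independently to confirm that the gene is required at that temperature.
- If both stay well protected, try slightly warmer, remembering that some backups survive warming.
- If wild type is unprotected, suspect the assay or too much heat. Expect AvrRps4-triggered resistance to fail at 28°C.
- If the control strain grows poorly in the mutant, its basal defense is elevated.

**Follow-up:** Cross the knockout to a loss-of-function mutant of SNC1 or a paralog, then assay wild type, both singles and the double at both temperatures. Label all results with accession and temperature.

**Caution:** Support for this fix comes from a single receptor, and laboratories differ in what they see. Let your own paired runs decide whether it applies.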